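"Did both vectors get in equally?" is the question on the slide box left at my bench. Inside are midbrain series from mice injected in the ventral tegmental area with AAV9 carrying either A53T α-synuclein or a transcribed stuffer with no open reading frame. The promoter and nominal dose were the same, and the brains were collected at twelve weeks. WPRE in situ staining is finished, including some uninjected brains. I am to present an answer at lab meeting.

The natural first move is to draw a region around the target, measure mean optical density and compare groups. I would probably conclude that the stuffer mice were shortchanged, and I could easily be wrong. Synuclein RNA should fill cell bodies, whereas stuffer RNA is likely to remain in small puncta, perhaps because it leaves the nucleus poorly or is cleared quickly. I cannot rely on dying synuclein neurons to even things out. The coding side can stay darker after losing half or so of its dopamine cells.

So I will work in this order.

1. Before measuring, I will write down that weaker, punctate stuffer signal fits equal delivery. That rules out a shared intensity cutoff and any normalization of outcomes to density.
2. I will confirm the doses by droplet digital PCR on retained aliquots, since qPCR may differ by a factor of about two.
3. Using a few trial sections and the uninjected brains, I will find a threshold that keeps isolated puncta.
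4. I will trace the perimeter of the labeled cell population throughout each series. Coverage is the traced area lying within the ventral tegmental area divided by that structure's whole area. This is my main readout, as a pixel count would still favor filled cells.
5. I will photograph counterstained cells at high magnification and score them as punctate or filled. Density will serve only to compare mice sharing a vector.
6. I will ask whether tissue was banked before degeneration and, if so, measure its vector DNA. Otherwise I can report on spread but cannot claim equal genome delivery.

Faint puncta across the target will reassure me, while absent or displaced label points to injection or staining trouble. I will not propose more stuffer just to match darkness, given the risk of gliosis.

At the meeting I should add that this expectation rests on little data, and that my coverage procedure has not been formally validated.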